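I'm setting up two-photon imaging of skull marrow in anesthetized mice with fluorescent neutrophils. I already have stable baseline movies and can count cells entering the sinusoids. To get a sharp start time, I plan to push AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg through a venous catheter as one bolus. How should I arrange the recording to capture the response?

Your movies record egress driven by drugs circulating through the whole mouse, and that combined bolus can rapidly kill even wild-type animals. Give AMD3100, flush the catheter, record for 20 minutes, then inject CXCL1 as time zero and keep recording. Expect roughly additive mobilization, with blood neutrophils around 10 to 14 times baseline. Evidence for the lethality is limited and mixed between labs, so check this schedule in a few mice under your anesthetic, monitoring continuously with agreed humane endpoints and stopping if they deteriorate.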